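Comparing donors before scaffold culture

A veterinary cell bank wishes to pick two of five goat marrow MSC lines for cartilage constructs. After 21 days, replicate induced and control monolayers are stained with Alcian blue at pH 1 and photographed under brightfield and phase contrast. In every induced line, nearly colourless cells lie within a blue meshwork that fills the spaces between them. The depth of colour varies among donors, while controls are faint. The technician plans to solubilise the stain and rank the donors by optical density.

This plan is sound. An extract combines all the dye in a well, which causes trouble when some lines carry their colour within the cells and deposit little around them. Such lines can score highly and still make poor cartilage. Here the photographs show pale cells and stained surroundings for all five donors, so the extract will measure the matrix that matters.

The usual procedure applies. Washed wells receive identical volumes of 6 M guanidine hydrochloride and are left covered, with gentle shaking, until the layers have released their dye. Optical density is read at about 620 nm, using the solvent as a blank and keeping within the instrument's linear range. Each donor's result is the average for its induced wells less the average for its controls. The two highest are taken forward, although donors separated by no more than the variation among replicates should be regarded as equivalent.

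Deposition on plastic does not guarantee good tissue. The constructs are therefore examined after 28 days for proteoglycan and type II collagen, and also for type I collagen and mineral deposits.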